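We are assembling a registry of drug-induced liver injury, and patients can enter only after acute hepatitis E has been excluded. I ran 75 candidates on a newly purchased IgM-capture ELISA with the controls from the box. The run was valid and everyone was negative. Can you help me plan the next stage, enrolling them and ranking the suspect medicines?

Secure the exclusion first, because any missed hepatitis E will be blamed on a medicine. Boxed positive and cutoff controls are sometimes biotinylated IgM, which signals without the antigen or detection antibody. A run can then be "valid" while missing every infection.

Get a weak but dependable hepatitis E IgM-positive serum, confirmed elsewhere, and repeat your candidates alongside it and a negative serum. If it reads positive in that run, use the negatives for enrollment and ranking. Otherwise, discard the run and have a reference laboratory test the candidates before anyone enters.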